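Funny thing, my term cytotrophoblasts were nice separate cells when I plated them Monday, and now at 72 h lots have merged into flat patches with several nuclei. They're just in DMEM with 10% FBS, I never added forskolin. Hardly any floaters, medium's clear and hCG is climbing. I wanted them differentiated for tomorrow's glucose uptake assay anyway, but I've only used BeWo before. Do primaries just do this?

Yes, they do. Primary term cytotrophoblasts aggregate and fuse spontaneously in serum-containing medium, usually between 24 and 72 hours, whereas BeWo need forskolin to fuse efficiently. Flat multinucleated patches, rising hCG and few floaters are just what a healthy culture should give you.

Go ahead tomorrow without forskolin. Around 90 to 96 hours is a common time for transport assays, but I wouldn't push much later, because primaries don't proliferate and tend to decline from about day five.

A few things will help with the assay:

1. Feed them today if they're due, and save the spent medium for hCG. Photograph the wells as a record of fusion. Some remaining single cells are normal.
2. Wash gently with warm, glucose-free HEPES-buffered saline, pipetting down the wall, as syncytial patches can peel off.
3. Keep uptake short. With radiolabelled 2-deoxyglucose, 5 to 10 minutes is a reasonable start, but check linearity in spare wells, since your BeWo timing may not transfer. Stop with three quick ice-cold washes.
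4. Include wells with 10 to 20 µM cytochalasin B, so you can subtract uptake that isn't GLUT-mediated.
5. Run triplicates and normalise to protein, since cell counts mean little after fusion.

If you have a spare well, fix it and stain for E-cadherin or desmoplakin with DAPI. The percentage of nuclei in patches containing three or more gives you a fusion index to report alongside uptake, which is handy when comparing placentas.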